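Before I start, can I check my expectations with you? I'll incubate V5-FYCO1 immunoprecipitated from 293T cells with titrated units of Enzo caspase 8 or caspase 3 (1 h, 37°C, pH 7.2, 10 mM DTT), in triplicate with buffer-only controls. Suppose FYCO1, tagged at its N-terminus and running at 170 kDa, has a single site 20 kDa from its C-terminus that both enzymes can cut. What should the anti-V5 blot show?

With the tag at the N-terminus, I'd expect either enzyme to convert the 170 kDa band into one at about 150 kDa. The 20 kDa C-terminal piece carries no V5, so you won't see it.

Could one preparation being less active upset that? It would shift the dose at which cleavage appears, and since units are defined on peptide substrates, equal units needn't mean equal amounts of active enzyme. That would matter for ranking the two caspases on FYCO1, but it can't change the size of the product. You're also titrating both under conditions that suit caspases, so a somewhat weaker preparation should just need more units.

So the expectation holds. Buffer-only lanes should show the 170 kDa band, intermediate doses should give a 170/150 kDa doublet, and the highest doses should give mostly 150 kDa if digestion nears completion. Both enzymes will yield the same product, with no ladder of smaller tagged fragments, and a well-run 6% gel should separate it clearly from full-length protein.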